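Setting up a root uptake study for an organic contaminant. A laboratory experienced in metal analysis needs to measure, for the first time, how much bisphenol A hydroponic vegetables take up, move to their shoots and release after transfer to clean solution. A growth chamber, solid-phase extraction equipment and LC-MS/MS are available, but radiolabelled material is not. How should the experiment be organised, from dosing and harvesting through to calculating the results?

Run an uptake phase followed by depuration, with destructive harvests and a mass balance. Grow lettuce or a similar crop for three to four weeks, then expose plants individually in aerated, foil-wrapped glass jars at about 50 µg/L BPA, keeping methanol below 0.1%. Renew daily, recording concentrations and volumes before and after. Include undosed plants and dosed, unplanted jars.

Harvest four plants at 0, 6, 24, 72 and 168 hours. Rinse the remainder, transfer to clean solution, and harvest after 1, 3 and 7 days, sampling the solution too. Weigh and freeze rinsed roots and shoots separately.

Spike samples with carbon-13 BPA, extract with methanol, clean up on polymeric SPE, and use negative electrospray. Unlike metals, BPA is metabolised, so analyse extracts with and without beta-glucosidase. It also leaches from polycarbonate, epoxy and thermal paper, so establish clean blanks and 70 to 120% recovery first.

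Calculate the root concentration factor as root concentration over time-averaged solution concentration, and translocation as shoot over root concentration. Regress the natural log of BPA mass per plant against depuration time, which avoids growth dilution; the half-life is 0.693 divided by the loss rate. Count only what appears in the clean solution as released, and report missing mass as unaccounted for.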